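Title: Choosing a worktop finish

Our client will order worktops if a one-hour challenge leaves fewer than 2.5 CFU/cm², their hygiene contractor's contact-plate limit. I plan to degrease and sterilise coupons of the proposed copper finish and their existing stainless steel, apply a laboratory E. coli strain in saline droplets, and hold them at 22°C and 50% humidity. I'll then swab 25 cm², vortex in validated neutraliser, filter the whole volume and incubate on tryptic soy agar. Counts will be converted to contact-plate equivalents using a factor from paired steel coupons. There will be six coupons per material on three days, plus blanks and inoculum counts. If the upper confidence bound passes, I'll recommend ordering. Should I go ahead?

Your limit corresponds to about 62 colonies from 25 cm², so what matters is how survivors on the coupon become colonies on a plate. Copper carried into the recovery fluid could keep killing, but the validated neutraliser addresses that. Filtering the whole volume avoids subsampling losses, and non-selective agar gives injured cells a reasonable chance. Some may remain alive without growing, but the contractor's limit also counts only culturable cells. Degreased coupons flatter copper compared with a soiled kitchen, although that limits the claim rather than invalidating the agreed challenge.

The weaker step is the conversion. Your factor describes the relative recovery of swabs and contact plates on steel, and you would apply it to a different surface. The copper finish may differ in roughness and wetting, and saline drying on it can produce corrosion deposits that hold cells. Copper-injured survivors may also tolerate swabbing, vortexing and filtration differently from direct transfer to agar. Neutraliser validation does not account for cells left on the coupon. The bias could run either way, but poorer swab recovery from copper would look like killing and could produce a false pass. Your confidence bound would not include that error.

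Drying could also kill a laboratory E. coli strain on either metal. The steel coupons and inoculum counts already let you see that, so no additional control is needed.

I would go ahead with one change: make the deciding measurement by pressing neutraliser-containing contact plates directly onto separate, unswabbed copper coupons after the hour, following the contractor's method and covering the inoculated area. Counts near the limit are readable on such a plate, so you can apply your upper confidence bound without conversion. I am fairly sure that the steel factor cannot safely be assumed to transfer, although it might not alter the verdict if the copper kills nearly everything.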